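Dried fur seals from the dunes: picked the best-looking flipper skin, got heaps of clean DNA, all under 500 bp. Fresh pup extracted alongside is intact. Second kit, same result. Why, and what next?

The DNA almost certainly broke down in the carcasses, since the intact pup and second kit largely clear your extraction. Decay before drying, followed by heat, sun and repeated damp, fragments DNA even in skin that looks perfect and yields well. It may still be fine for short reads.

1. Check how much is seal, because a high yield can be largely microbial. Make a few libraries without fragmentation, using a ligation kit and generous bead cleanups (around 1.8×, watching for adapter dimers), and sequence one or two million read pairs each.
2. If mapping rate and complexity are good, sequence deeper with a read length suited to the inserts. Check for terminal damage with mapDamage, and trim ends or use UDG treatment if needed. If most fragments are under 100 bp, use a single-stranded prep.
3. For longer fragments, try deep back muscle, frozen at −20 °C without ethanol. Take extra, as yields are low. Sheltered muscle can keep longer DNA than skin in mummified dolphins, but this varies and may not hold for seals, so check fragment size and seal content on a few first.
4. If seal content is low, switch to petrous bone or tooth cementum, which usually protect DNA better. Digest about 50 mg of powder in EDTA and proteinase K, then use a silica method designed for short fragments.

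Handle these separately from the pup from now on, as contamination from the same species is hard to spot. For long reads, use the pup.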